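A hasty reader of ultraviolet absorbance could declare a defective bacterial spore normal. Boiling releases dipicolinic acid, which is estimated from the light that the liquid absorbs. Yet mutants with almost none can read high, because unidentified material absorbs there too. A more specific assay, using terbium fluorescence, tells them apart.

The general difficulty is that a detector cannot say who supplied its signal. Remove the target, and whatever shares its wavelength stays behind, disguising the loss.

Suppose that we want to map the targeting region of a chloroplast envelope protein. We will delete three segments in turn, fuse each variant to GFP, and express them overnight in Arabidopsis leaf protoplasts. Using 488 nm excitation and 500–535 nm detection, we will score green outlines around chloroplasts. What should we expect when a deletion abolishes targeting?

The outline may survive. The failed variant corresponds to the empty spore, and the chloroplast's own fluorescence to the unidentified absorber. An essential segment could thus be written off as dispensable.

Although chlorophyll emits mainly red light, chloroplast autofluorescence can appear at these settings as a green rim that imitates envelope labelling. Shape cannot separate the two.

Image GFP-free protoplasts with the same power, gain and display settings. Then measure each variant's rim by fluorescence lifetime, which is how long emission lingers after excitation. Compare it with unmistakable GFP in your own cells, typically 2–3 ns, and with the usually shorter-lived chloroplast interior. Count a variant as targeted only when its rim carries GFP's signature and markers distinguish it from untargeted GFP in the surrounding cytosol.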